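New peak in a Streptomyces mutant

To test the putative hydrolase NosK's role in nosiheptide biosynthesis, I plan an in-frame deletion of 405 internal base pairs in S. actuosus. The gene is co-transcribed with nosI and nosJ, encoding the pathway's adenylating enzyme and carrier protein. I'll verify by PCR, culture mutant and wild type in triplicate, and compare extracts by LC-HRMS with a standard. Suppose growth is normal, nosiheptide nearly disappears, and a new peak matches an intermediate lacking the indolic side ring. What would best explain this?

The side ring begins as tryptophan, which is rearranged to 3-methyl-2-indolic acid. NosI activates this acid and loads it onto NosJ, from which it must reach a cysteine on the thiopeptide precursor before ring closure. If transfer fails, the indole stays on NosJ or is hydrolysed off, and the protein-bound fraction escapes extraction. The unacylated peptide can still undergo other maturation steps and appear as the new peak, possibly as a shunt product. Peak areas will not give a mass balance, because recovery and ionisation differ.

Disrupting nosI or nosJ could produce the same compound. However, removing 405 base pairs deletes exactly 135 codons without adding a stop or terminator, so the severe polarity needed is unlikely. A secondary mutation would have to hit this same branch, which is also unlikely. Normal growth and continued scaffold production argue against a general shutdown.

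The best explanation is that NosK is needed to install the indolic side ring, most likely acting as an acyltransferase that passes the indolyl group from NosJ to the peptide, a reaction well suited to a hydrolase fold. Residual nosiheptide could reflect slow uncatalysed or substitute transfer. Complementation with nosK should restore production, while demonstrating direct transfer would require purified proteins.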